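Two hours after a foreign polymerase is switched on in yeast, a silenced gene is still almost mute. With continuous induction it becomes leaky, possibly through brief chromatin openings over successive generations, so late measurements underrate the silencing.

Tiny fibrin clots sent into a rat's brain lodge in vessels, but can disappear within a day by an undetermined route. A next-day search makes successful delivery look like failure. In each case, time removes the evidence of a strong initial effect.

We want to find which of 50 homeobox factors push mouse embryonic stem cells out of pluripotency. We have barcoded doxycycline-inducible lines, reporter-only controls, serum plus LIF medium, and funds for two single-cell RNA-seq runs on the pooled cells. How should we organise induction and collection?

This too is a triggered process seen in snapshots, so whatever fades before collection will be undercounted.

| Case | Early evidence | Later fate |
|---|---|---|
| Yeast | Tight repression | Leaks |
| Rat | Lodged clots | Cleared |
| Screen | Strong responders | Die or are outgrown |

A late harvest would therefore discard the best candidates. The parallels cannot supply the right hour, which is a fact about these cells.

Potent factors transform expression within 12–24 hours despite LIF, and their cells then become scarce. Induce the pool and controls together, and spend the first run at about 24 hours. Spend the second near 72 hours to find slower factors. Retain every early hit, and retest individually those whose cell counts fall.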